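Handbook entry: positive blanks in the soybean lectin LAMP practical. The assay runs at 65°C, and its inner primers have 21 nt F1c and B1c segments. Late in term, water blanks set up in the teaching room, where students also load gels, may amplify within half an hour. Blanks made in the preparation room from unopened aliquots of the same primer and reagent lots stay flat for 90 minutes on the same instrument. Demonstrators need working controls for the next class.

When primers generate their own background, shortening both F1c and B1c to about 12-17 nt often helps. That background would follow the primers into either room. These stay clean in the preparation room, so keep the design and treat this as carryover.

1. Discard opened reagents, because they may contain old product.
2. Clean benches and pipettes with dilute bleach, then rinse, because bleach destroys DNA but inhibits reactions.
3. Separate setup from gel loading, because opening finished tubes spreads amplicon.
4. Repeat the blanks for 90 minutes, because traces can amplify late.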